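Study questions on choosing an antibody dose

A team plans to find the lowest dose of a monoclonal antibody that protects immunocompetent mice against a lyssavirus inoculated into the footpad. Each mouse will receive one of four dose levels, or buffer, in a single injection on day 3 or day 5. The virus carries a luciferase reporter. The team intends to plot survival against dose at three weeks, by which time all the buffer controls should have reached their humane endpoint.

What would the three-week curve get wrong?

It could put the protective dose too low by counting postponed deaths as cures. With some lyssaviruses, mice treated once can look well and have clear brain scans, yet virus surges in the brain two to three weeks after the injection. Occasional deaths five to ten weeks after infection also occur with one rabies strain, and possibly others. This is not a uniform finding across laboratories, so the team must look for it at each dose.

How should the animals be followed?

Every group should be weighed and scored for signs until about day 100. From day 3 or 5, the team should image the footpad, spine and brain three times weekly for two weeks, then weekly until at least two successive scans are negative everywhere. Observation continues after that. Any mouse that declines late needs quantitative RT-PCR on its brain, and a load similar to that of sick controls identifies delayed disease. A claim of clearance requires the same terminal assay in survivors, because scans miss low burdens. A weak positive in a healthy mouse does not demonstrate live virus or predict relapse.

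Which dose should be reported, and with what claim?

The team should tabulate survival at the last control death and at day 100, separately for each dose and dosing day. A group with no late decline has durable protection for the period observed. Day 3 treatment should do better than day 5, and the reverse would need repeating with more mice. Attributing protection solely to neutralization would also take an equally neutralizing Fc-disabled antibody and treated mice without adaptive immunity. For the present question, the team should fix a survival target beforehand and report, for each dosing day, the lowest dose that still meets it at day 100.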